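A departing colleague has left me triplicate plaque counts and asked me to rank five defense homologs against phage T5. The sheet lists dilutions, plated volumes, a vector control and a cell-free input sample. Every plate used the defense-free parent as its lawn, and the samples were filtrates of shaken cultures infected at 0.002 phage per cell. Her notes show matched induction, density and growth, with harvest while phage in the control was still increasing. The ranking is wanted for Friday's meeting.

The lawns carried no defense gene, and the samples came from cultures infected at a low dose. The homologs therefore acted while the phage was multiplying in the flasks, and the plates only counted what came out.

I would hesitate to rank homologs if she had plated a phage stock directly on each defended strain. In that design, an infection can release fewer progeny and still start a plaque, so a useful defense may look weak in every replicate. I would then need to measure multiplication in liquid across the set. Her counts already measure it, so I can analyze them as they stand.

1. I will convert each count to a titer by dividing plaques by the plated volume in milliliters and by the dilution, expressed as a fraction.
2. I will divide each final titer by the cell-free input titer to get fold replication, R.
3. I will confirm that the vector control amplified well, ideally a hundredfold or more. Her notes already cover the other concerns, which are unequal growth and harvesting after the control has plateaued.
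4. For each biological replicate, I will calculate log10(R of vector / R of homolog). A value of one means tenfold less phage, and two means a hundredfold less.
5. I will order the homologs by their means and show the uncertainty, leaving ties where the replicates cannot separate them.
6. I will label an R near or below one as no net replication, and an R above one but reproducibly below the control as partial defense. Leftover input phage sets a floor, so I will not rank homologs within the first group.

The ranking will apply to T5 under these culture conditions and will make no claim about mechanism. I need no new experiment before Friday.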